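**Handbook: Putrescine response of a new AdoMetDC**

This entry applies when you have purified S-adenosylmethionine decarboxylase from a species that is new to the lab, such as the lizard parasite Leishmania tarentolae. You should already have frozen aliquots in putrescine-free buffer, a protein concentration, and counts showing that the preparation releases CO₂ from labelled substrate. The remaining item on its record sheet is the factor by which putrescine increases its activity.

A factor measured by dropping cold enzyme into a complete reaction mix may be too small. Even millimolar putrescine can act slowly. The Trypanosoma brucei enzyme is reported to become fully stimulated after two hours at 37°C while keeping its basal activity. That is thin evidence for any other species, so establish the timing for yours.

1. Dilute the enzyme without substrate, so that activation can finish before measurement begins. A reasonable first buffer contains 50 mM HEPES at pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40.
2. Make two pools, one with 4 mM putrescine and one with buffer. Cap and warm both at 37°C, or at your enzyme's usual assay temperature. Matching their treatment separates the effect of putrescine from that of heat.
3. Sample both pools at 0, 30, 60, 120 and 180 minutes. This step matters most, because a short reaction can look nearly linear while activation is far from complete.
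4. Start each sample with a little warm labelled substrate, keeping putrescine constant. Close the vessel immediately with its trap so that no CO₂ escapes. Quench with acid in the linear range and subtract blanks.
5. Plot stimulated rate against warming time t. If the curve looks exponential, fit v(t) = v∞ − (v∞ − v₀)exp(−kt), with v₀ the first rate and v∞ the final one. Allow at least 3/k, which covers 95% of the rise. If activation is immediate, no wait is needed.
6. Inspect the buffer pool. If it loses activity, shorten the incubation, because a shrinking denominator mimics stimulation.
7. Repeat both arms at the selected time and divide the rate with putrescine by the rate without it. Record the time and temperature beside the factor so that others can reproduce it.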